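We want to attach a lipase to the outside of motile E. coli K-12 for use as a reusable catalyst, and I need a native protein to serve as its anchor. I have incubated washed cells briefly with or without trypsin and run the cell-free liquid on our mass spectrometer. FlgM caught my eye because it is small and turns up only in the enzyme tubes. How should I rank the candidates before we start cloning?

Rank them by independent evidence of anchoring, and take FlgM off the list. It is a soluble regulator exported through the flagellum. Such proteins can appear only after trypsin treatment, because the enzyme may change what is released or recovered. Your untreated tube therefore cannot be trusted to cancel secretion.

First, confirm that both cell-free supernatants received fresh trypsin for about 20 hours, and repeat the preparation if they did not. Even with that matched digestion, expect little or no FlgM in a brief PBS control.

Next, sort all identifications into surface-anchored, secreted and cytoplasmic groups, and only then compare treatments. Draw anchors from the first group. Record trypsin-only members of the second as showing protease-dependent recovery.

Then check whether each candidate follows elongation factor Tu and ribosomal proteins across samples, which would suggest lysis.

This expectation rests on limited Salmonella evidence and is an inference for E. coli, which has similar export machinery. Before cloning, test your preferred anchor by antibody staining of intact cells.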